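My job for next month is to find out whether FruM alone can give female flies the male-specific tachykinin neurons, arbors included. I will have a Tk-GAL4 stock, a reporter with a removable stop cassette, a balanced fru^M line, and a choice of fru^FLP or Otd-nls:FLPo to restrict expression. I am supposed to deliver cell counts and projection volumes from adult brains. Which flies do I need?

My first thought is to cross fru^M to the reporter and dissect daughters. But they would be fru^M/+, which gives an incomplete labeled set, and I would give FruM too little credit. Over the fru^4-40 deficiency, that same allele gives male counts and male volumes for the main projections. Nobody knows why. Counting FruM-producing copies doesn't help me, since both females have one.

So I need the deficiency in my reporter stock, recombined with any third-chromosome transgenes.

The recombinase is a genotype decision too. fru^FLP behaves as a hypomorph, although that rests only on counts of these cells in males. I can't call it wild type or null, so I'll use Otd-nls:FLPo throughout.

I want +/+, +/fru^4-40 and fru^M/fru^4-40 males to expose effects of the alleles themselves, plus females without fru^M. I'll keep fru^M/+ females separate. If I later score other neurons, I'll need to compare both fru^M female genotypes with males afresh.

I'll count per hemibrain, register tracings to a standard brain for volumes, and base my answer on fru^M/fru^4-40 females.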